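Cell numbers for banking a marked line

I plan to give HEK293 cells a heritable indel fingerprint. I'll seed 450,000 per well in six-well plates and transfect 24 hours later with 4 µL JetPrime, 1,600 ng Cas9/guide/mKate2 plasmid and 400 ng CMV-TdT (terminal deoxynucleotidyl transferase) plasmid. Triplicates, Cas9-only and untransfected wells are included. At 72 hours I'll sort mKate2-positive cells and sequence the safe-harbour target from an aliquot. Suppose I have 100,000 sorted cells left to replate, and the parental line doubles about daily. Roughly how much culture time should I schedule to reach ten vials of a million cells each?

We need ten million cells from 100,000, which is a hundredfold increase, or about 6.6 doublings. That is seven days at the parental rate, so let's ask what could slow it.

TdT comes first, since it could add nucleotides at breaks other than our target. It needs a free DNA end, however, and does not cut DNA itself. Cas9 supplies the intended breaks, at a locus chosen to tolerate disruption. Both plasmids are transient and dilute as the cells divide, while the indels remain. To stretch one week into two, toxicity would have to halve growth throughout or kill about 99% of the replated cells. Neither is likely in HEK293, and even losing half costs only one day. Our Cas9-only wells will show any extra TdT burden.

Then we have the delivery and the label. Using 4 µL JetPrime with 2 µg total DNA is an ordinary six-well dose, and most acute toxicity will have occurred before we count our sorted cells. The mKate2 also fades with division, and brief laser exposure should do little.

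Finally, detachment, shear, time in sorting buffer and sparse replating can all cost us cells. If 50 to 80% attach and they pause for a day, we lose roughly one to two days. Collecting into serum-containing medium and starting in one 12-well or six-well well keeps the density comfortable. We then passage before confluence, handling these loosely attached cells gently.

So we should schedule about nine to ten days after sorting, with seven as the ideal and a couple of spare days in the calendar. That is about two weeks from the original seeding. We can expand through a T25 or T75 into two T75s or a T175, aim for about 12 million viable cells, and freeze our ten vials while they are still growing actively.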